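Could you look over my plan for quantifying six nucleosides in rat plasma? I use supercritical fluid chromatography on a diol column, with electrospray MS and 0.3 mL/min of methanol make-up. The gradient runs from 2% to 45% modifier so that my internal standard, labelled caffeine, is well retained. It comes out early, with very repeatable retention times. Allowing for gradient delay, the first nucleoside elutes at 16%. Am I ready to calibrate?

First raise the start to about 12%, a few points below what your first nucleoside needs. Your standard now elutes in mostly CO2, where the spray can pulse despite make-up flow. Its area can then scatter while its retention holds steady, and every concentration inherits that noise.

Evidence for the higher start is preliminary, so inject spiked plasma six times at each start and compare the relative standard deviations of raw areas and ratios. Check that the nucleosides stay resolved. If caffeine merges with the solvent front, replace it with a labelled nucleoside.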